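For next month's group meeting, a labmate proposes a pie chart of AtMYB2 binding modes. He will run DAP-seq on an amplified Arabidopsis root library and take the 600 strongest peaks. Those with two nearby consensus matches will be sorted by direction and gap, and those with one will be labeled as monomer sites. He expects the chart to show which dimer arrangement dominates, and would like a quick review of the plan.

The monomer slice would conceal dimers. When two AtMYB2 molecules bind facing outward with 0–1 bp between them, one half-site can favor bases entirely unlike the consensus. His script would see just one match. This site can turn up in roughly one strong peak in ten and outnumber every other dimer site, so the chart could pick the wrong winner.

The wide categories, including outward-facing pairs at 7–10 bp, can stay, because both halves there look like the monomer. The tight categories need the following work.

First, and above all, he should obtain matrices covering the entire dimer. That means high-throughput SELEX with full-length AtMYB2 on 101-bp random inserts, followed by matrix building from enriched seeds and their one-mismatch neighbors. An arrangement may have several matrices, and both halves must be free to depart from the monomer.

Second, he should scan his peaks and shuffled versions with each matrix, starting from p = 0.00001, and divide real hits by shuffled hits. He can expect strong enrichment at tight sites where paired strings show none.

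Third, he should swap out the informative bases in the altered half and rescan. A severalfold loss of matches is expected, whereas a negligible loss suggests the normal half may be responsible.

Fourth, he should give bound and unbound 200-bp genomic windows their best-match scores, and compare precision–recall area for monomers with and without each dimer. Improvement supports the altered motif, even though overall accuracy will be poor.

Fifth, any matrix borrowed from another MYB needs a simulated selection using only AtMYB2's own looser motif. Reproducing the enrichment that way would show that overlap between motifs is enough to account for it.

Finally, gel shifts at several protein concentrations should compare intact, mutated-half and single-site probes to confirm that two copies bind.

For the meeting, he should present the wide-gap counts, mark the tight gaps unresolved and postpone the pie chart until the matrices are ready.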